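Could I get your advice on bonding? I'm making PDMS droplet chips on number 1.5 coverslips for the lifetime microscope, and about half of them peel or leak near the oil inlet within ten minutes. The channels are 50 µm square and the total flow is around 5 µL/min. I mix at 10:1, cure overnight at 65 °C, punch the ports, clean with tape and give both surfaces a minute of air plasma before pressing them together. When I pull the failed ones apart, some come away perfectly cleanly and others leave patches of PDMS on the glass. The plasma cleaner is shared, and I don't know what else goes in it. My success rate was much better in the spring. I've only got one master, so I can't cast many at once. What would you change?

My best bet is inconsistent plasma activation, possibly from contamination in the shared chamber. Clean peeling means no bond formed, while PDMS left on the glass means it bonded well in places. Your flow shouldn't burst a good bond.

Have the chamber cleaned, run it empty for ten minutes before use, and use your own glass tray. Keep the pressure consistent and try 20 to 30 seconds, since overtreatment can weaken bonding. Join the surfaces within a minute, press lightly, and bake at 65 to 80 °C for an hour.

Dirty glass is the next suspect, as tape can leave residue. Wash coverslips in detergent, water and isopropanol, dry thoroughly, and keep tape for the PDMS. Since failures start at the inlet, also check for punching burrs or a blockage. Punch from the channel side, leave a few millimetres around each port, and support the tubing so it can't lever the chip.

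To spare your master, test with plain PDMS offcuts at 15, 30 and 60 seconds. After baking, a good bond tears the PDMS. Water should also spread flat on a spare treated coverslip, and beading points to poor activation or dirt.

If the offcuts all fail, try another plasma cleaner, then fresh PDMS. Meanwhile, casting a batch every few hours will build a stock for bonding later.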